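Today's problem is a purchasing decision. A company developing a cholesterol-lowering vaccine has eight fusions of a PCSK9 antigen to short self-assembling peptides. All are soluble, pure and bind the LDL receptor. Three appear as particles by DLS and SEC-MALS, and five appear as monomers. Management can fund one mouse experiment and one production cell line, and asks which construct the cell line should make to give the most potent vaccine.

You cannot name the cell line yet, and your eventual answer will only be as good as the list that enters the mice. Admit only the three particles and you may never meet the best construct. Peptide fusions with no detectable assembly can be far more immunogenic than unfused antigen, so all eight are still in contention.

Build the list from diverse peptides with a record of assembling, deliberately including apparent monomers. Give extra credit for slightly slower release from immobilized receptor than equimolar unfused antigen, judged over about six plasmon resonance runs. Also credit longer persistence in the draining node, comparing opposite footpads for at least 72 hours, because an early laggard can finish ahead. Those signs are thinly supported and have no cutoffs, so lacking them disqualifies nobody. In a tie, prefer a small or shielded scaffold, which tends to attract fewer antibodies to itself.

Now immunize, including unfused antigen matched in boundaries, dose and adjuvant. Commission the cell line on neutralization, antigen titers and anti-scaffold titers, and note which screens tracked them.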